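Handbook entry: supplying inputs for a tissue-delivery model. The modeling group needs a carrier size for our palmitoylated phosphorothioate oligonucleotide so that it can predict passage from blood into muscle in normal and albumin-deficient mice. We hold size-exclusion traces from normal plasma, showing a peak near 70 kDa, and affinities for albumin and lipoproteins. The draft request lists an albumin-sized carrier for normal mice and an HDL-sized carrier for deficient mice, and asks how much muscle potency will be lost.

Establish the carrier before modeling delivery. Assuming a switch to lipoproteins can overestimate its size severalfold and predict a loss of potency that never occurs.

1. Extend the affinity panel to histidine-rich glycoprotein (HRG) and transferrin. Measure Kd with and without palmitate, using fluorescence polarization with 2 nM probe. The oligonucleotide itself binds proteins, and HRG is both a tight binder and close to albumin in size.

2. Calculate w = C/Kd for every carrier, with C as the molar concentration of binding sites. Each share at trace levels is about w/(1 + Σw). This ranking has the greatest effect on the answer. Expect rough weights of two thousand for albumin, a few hundred for HRG, and a few tens each for HDL and LDL.

3. Remove albumin, enter concentrations measured in deficient mice, and total the shares by elution window. Compensation can roughly double many other proteins. These weights leave most of the compound at 60–80 kDa, so use that provisional size for both groups.

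4. Run both whole plasmas with free probe and unconjugated controls, and titrate each to compare overall affinity. Tight binding to isolated lipoproteins may yield little lipoprotein signal in plasma.

5. Use selective depletion and add-back before naming the carrier, because size cannot identify it. HRG is unconfirmed, and the evidence for an unmoved peak is thin enough that each compound needs checking.

6. Give the modelers the measured distribution and its limits. Columns can lose rapidly dissociating complexes, and scarce carriers may saturate at therapeutic doses, so check those concentrations too.

7. Measure muscle potency, and test transport through caveolin-1 and, more tentatively, FcRn. Unchanged potency without albumin may mean that another protein has substituted. It does not show that albumin is normally irrelevant.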